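It is easy to read the shrinkage of a blood clot under GsMTx-4 as the contribution of force-sensitive channels, which this peptide blocks. However, it also inhibits P2X1, a platelet ATP receptor that helps clots grow, so the channels can receive too much credit.

Similarly, repeated potassium iodide treatment removes hydrogen peroxide from Arabidopsis petals but raises their superoxide signal, for unknown reasons. Altered cell shape could reflect either oxidant. The two cases share a logical problem: one treatment moves two possible causes.

**Exercise**

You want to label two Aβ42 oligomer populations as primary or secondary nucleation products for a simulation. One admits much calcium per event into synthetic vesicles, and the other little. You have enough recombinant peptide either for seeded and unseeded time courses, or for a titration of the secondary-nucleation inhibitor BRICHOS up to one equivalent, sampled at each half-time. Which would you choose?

**Solution**

The titration rests entirely on one additive having one effect. Where an additive has two, the measurement merges them, and extra doses needn't separate them. BRICHOS corresponds to GsMTx-4, secondary nucleation to the force-sensitive channels, and the potency of existing oligomers to P2X1 or superoxide. Any fall in potency would inflate the simulation's secondary term.

As it happens, BRICHOS neutralises the strong population after formation, silencing it at one equivalent although it is mainly primary. The weak population, the real secondary product, remains detectable. Ranking by sensitivity would swap the labels, and suppression beyond the kinetic prediction is the warning.

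Choose the time courses. Count the populations separately from early lag to plateau, with and without about 2% fibril seeds. A primary product should precede fibril growth and be scarce after seeding, whereas a secondary one should rise with fibrils and dominate seeded reactions. When peptide allows, confirm the labels with an inhibitor unrelated to BRICHOS.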